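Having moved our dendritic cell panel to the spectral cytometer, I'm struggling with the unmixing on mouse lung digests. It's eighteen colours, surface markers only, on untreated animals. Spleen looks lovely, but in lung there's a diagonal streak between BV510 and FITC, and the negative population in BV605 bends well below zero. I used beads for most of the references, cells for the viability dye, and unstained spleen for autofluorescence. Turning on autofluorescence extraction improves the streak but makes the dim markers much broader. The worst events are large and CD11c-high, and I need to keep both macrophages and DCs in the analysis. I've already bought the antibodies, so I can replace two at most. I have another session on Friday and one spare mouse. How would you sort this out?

The likeliest culprit is alveolar macrophage autofluorescence. These cells are large, CD11c-high and very bright around BV510 and FITC, and unstained spleen doesn't represent them, so extraction is fitting the wrong spectrum. I wouldn't replace any antibodies yet.

On Friday, digest the spare lung as usual and keep about a quarter unstained, with the same handling and fixation. Collect a few hundred thousand events from that. Using scatter and the raw violet and blue channels, gate the bright macrophages separately from the dimmer cells and assign each its own autofluorescence signature. Start with two, adding a third only if a distinct population such as eosinophils remains, because near-duplicate signatures add spread. If your software allows only one, enter the macrophages as an extra fluorochrome.

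The next suspect is a mismatch between bead and cell spectra. Make single stains on cells for BV510, FITC and BV605, using the spleen wherever the marker is bright enough, with matching unstained negatives. Use the remaining lung for the full panel and FMOs for BV605 and your most important dim marker. Include Fc block and Brilliant Stain Buffer in the full stain and FMOs.

To separate the causes, unmix the unstained lung with your old settings. If the streak and bend appear without antibodies, they're autofluorescence. If the bend appears only after staining and follows one bright marker, replace that reference. Change one thing at a time, and try the new signatures on your existing files if the instrument settings match.

Some broadening will remain where dyes resemble the autofluorescence. If that still hides dim markers, spend your two swaps moving those on BV510 or FITC to free red-excited or far-red positions, checking the similarity matrix first. Failing that, unmix the same files twice, optimised once for macrophages and once for DCs. Separate them with Siglec-F or CD64 if available, plus autofluorescence itself, and set thresholds for each from its own FMO.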